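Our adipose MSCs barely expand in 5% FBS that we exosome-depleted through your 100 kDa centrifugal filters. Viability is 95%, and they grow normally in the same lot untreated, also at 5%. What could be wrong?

Most likely the filters have removed growth support along with the vesicles. A 100 kDa membrane retains lipoproteins, attachment proteins, carrier-bound growth factors and much of the albumin, so 5% filtrate is far poorer than 5% serum. High viability with little division fits that well.

I'd switch to PEG precipitation, which clears particles about as well and leaves much more protein. Add 25 mL of sterile 50% w/v PEG 6000 to 100 mL FBS, leave overnight at 4°C and spin at 1,500 g for 30 minutes. Sterile filter the supernatant and use it at 5%. Residual PEG's effects on vesicles are uncertain, so include a PEG-only control in functional assays.

You can also expand in untreated FBS to about 70% confluence, rinse two or three times, and use depleted medium only for a 24 to 48 hour collection, though filtrate can affect MSCs even that quickly.

Compare PEG-treated serum against your two current conditions, counting on days one and four. If you must keep the filters, test these too:

- Raise the filtrate to 10% and 15%, but don't count on it, since growth can stay slow at 10%.
- Add 1 to 5 ng/mL FGF-2 plus insulin-transferrin-selenium to replace lost growth support. Keep this consistent afterward, since it can alter vesicle cargo.
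- Seed overnight in untreated serum before switching. If that helps, attachment is limiting, and fibronectin coating should also work.
- Prerinse the filters with PBS to remove residual glycerol, a less likely contributor.

A quick protein assay on serum and filtrate will show how much you are losing. If nothing restores growth, or PEG is unacceptable, use commercial depleted FBS or spin medium containing 20% FBS at 100,000 g for 18 hours. Include a cell-free medium blank in your particle counts whichever you use.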